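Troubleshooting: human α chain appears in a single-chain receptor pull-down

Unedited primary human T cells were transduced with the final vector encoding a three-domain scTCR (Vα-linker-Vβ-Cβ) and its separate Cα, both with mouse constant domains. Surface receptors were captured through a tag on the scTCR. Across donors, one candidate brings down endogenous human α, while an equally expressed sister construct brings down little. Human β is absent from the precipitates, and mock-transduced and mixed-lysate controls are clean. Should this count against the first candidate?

**Likely cause.** The first candidate is pairing with endogenous α, and the finding should count against it.

**Reasoning.** Association with α is overstated when an scTCR and a lone α are expressed in TCR-negative cells. Neither has another partner there, so even a useful construct can look bad until full-length β and Cα are added. These samples came from unedited T cells carrying the complete vector. Native β chains and the intended Cα were already competing, and the association survived. Rebuilding that competition in a cell line is unnecessary.

**Action.** Quantify human α relative to recovered scTCR, keeping both signals within the assay's linear range. Compare the candidates within each donor and check that the difference exceeds replicate variation. Prefer the sister construct if its antigen binding and function are adequate. If the first candidate is otherwise valuable, redesign it and repeat the same assay.

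**Limits.** A pull-down shows association without revealing whether α contributes its variable domain or only its constant domain. A weak band does not establish clinical safety.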